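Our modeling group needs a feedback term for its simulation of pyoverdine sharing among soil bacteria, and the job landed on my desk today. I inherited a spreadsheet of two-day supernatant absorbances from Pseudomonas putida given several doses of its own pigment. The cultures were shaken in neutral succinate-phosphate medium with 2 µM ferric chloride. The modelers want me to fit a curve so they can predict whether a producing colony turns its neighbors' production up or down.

Their prediction depends on the sign of my term, and this spreadsheet could give me the wrong one. Ferric chloride at that level leaves undosed cells iron-limited and highly productive. A downward curve could simply reflect iron delivery by the added pigment, concealing positive feedback.

Before fitting, I need cultures whose baseline is off. Fresh 2 µM ferrous sulfate can provide that for two aerated days with no chelator. I will put 0, 1, 5 and 10 µM pyoverdine into iron-free medium, and only then add the newly dissolved, filtered salt, so binding can precede precipitation. Matching ferric flasks will link the run to the old data. After light inoculation and two days of shaking, I will fit net micromolar synthesis, calculated as A400/0.019 minus dose for a 1 cm path.

I will model starvation separately and let induction saturate, since it may follow the iron-pyoverdine complex. Support is limited to endpoints in one strain, so I must verify growth and repression in my undosed ferrous flasks. Receptor-mediated feedback will remain a labeled assumption.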